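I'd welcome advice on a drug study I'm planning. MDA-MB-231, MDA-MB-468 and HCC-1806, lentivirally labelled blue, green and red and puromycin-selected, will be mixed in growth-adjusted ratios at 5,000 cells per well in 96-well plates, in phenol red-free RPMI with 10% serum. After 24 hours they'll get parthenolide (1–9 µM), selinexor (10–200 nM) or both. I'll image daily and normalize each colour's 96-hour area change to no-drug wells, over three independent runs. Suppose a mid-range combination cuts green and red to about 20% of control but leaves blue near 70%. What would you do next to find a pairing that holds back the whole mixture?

Your blue cells, MDA-MB-231, look like the limiting population, but I'd first consider whether labelling or sharing a well could create that gap by altering growth. Each colour is normalized to the same labelled line in the same untreated mixture, so baseline differences largely cancel. Slow growth can still blunt drug response, and losing neighbours frees space, but turning 20% into 70% would take a large effect. That is unlikely for a vigorous line at this seeding density, and your daily control curves would reveal stalling or early confluence.

Area could also flatter blue if arrested cells spread out. A more than threefold difference would require conspicuous enlargement, which you can check in your existing images.

I'd therefore treat MDA-MB-231 as less sensitive and choose the next pairing around it. Check your single-agent and higher-dose wells to see whether either drug controls blue at an acceptable concentration. If neither does, screen a small panel against blue, with a taxane or a MEK inhibitor as sensible candidates, the latter given its KRAS and BRAF mutations. Pair the best hit with whichever current drug better suppresses green and red, then run a dose matrix in the mixture. Rank pairings by the worst-controlled colour, and confirm the winner with a washout to check for regrowth.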